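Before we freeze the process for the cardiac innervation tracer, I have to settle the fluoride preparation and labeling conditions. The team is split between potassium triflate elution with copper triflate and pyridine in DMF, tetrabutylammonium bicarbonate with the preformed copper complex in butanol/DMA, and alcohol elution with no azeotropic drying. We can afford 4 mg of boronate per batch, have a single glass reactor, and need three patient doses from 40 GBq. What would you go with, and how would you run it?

I'd choose the preformed copper complex in butanol/DMA, with as little tetrabutylammonium bicarbonate as will elute reliably. Butanol often improves boronate labeling, and the complex is easier to handle reproducibly than hygroscopic copper triflate. Assuming 370 MBq doses, even a 10% uncorrected yield leaves about 1.9 GBq two hours after synthesis, so favor reliability over peak yield.

Taking 4 mg as roughly 8 to 10 µmol, I'd start here:

- Trap on a small bicarbonate-conditioned anion exchange cartridge and reverse elute with about 5 µmol of the bicarbonate in 1 mL of methanol, aiming for at least 90% recovery.
- Evaporate at 85 to 95 °C, dry once with acetonitrile and cool to room temperature. Avoid baking the residue, which fixes fluoride to glass.
- Dissolve the residue in 0.27 mL of n-butanol, add 10 to 14 mg of complex freshly dissolved in 0.23 mL of DMA, and stir for 5 minutes.
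- Add the boronate last, from a separate vial, freshly dissolved in 0.3 mL of DMA.
- Admit dry air, since inert gas can suppress labeling, then seal and heat at 110 °C for 15 minutes.
- Deprotect if needed, dilute, purify by HPLC and formulate with ascorbate and under 10% ethanol to limit radiolysis.

Stirring copper with fluoride first can raise conversion substantially when precursor is limited, possibly by forming a copper fluoride complex that reacts more readily with the boronate. The gain isn't certain for every substrate, so compare duplicates with and without it. Then lower the copper toward one equivalent (about 6 mg) if conversion holds.

Potassium triflate with copper triflate and pyridine is the better choice if your precursor is base sensitive, or conversion collapses when you use the whole eluate. Alcohol elution without azeotropic drying wins if wall losses dominate, but recovery and residual water depend more on cartridge handling.

Before freezing, test with the entire eluate at low activity, because aliquots hide base problems. Measure the cartridge, reactor and product to locate losses. Then run three consecutive batches at 40 GBq, checking copper, tetrabutylammonium, residual solvents including pyridine, and stability through the last injection.

Confirm early that your HPLC separates the protodeboronated byproduct. It often runs close to the tracer and may compete for the same transporter. If C18 fails, try a pentafluorophenyl column.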